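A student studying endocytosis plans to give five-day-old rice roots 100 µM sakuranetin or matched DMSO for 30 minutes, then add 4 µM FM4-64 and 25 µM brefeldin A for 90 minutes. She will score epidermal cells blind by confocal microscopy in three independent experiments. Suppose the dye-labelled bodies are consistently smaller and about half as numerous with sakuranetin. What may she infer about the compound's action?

I recognise this assay from Arabidopsis root tips, so I first wonder whether it transfers to rice. It needs dye and drug to reach the scored cells, and it needs a brefeldin-sensitive recycling pathway that traps internalised membrane in visible aggregates. Rice roots are thicker and develop suberised barriers, but those lie beneath the epidermis she is scoring. Clear bodies in her DMSO roots would show that both access and sensitivity are adequate. Provided she compares the same zone near the tip, I see little reason for the species to mislead her.

My more serious question is what the bodies measure. They reflect uptake, onward trafficking and aggregation together, so sakuranetin could shrink them by slowing endosome movement or weakening the response to brefeldin. If aggregation alone failed, though, I would expect the same amount of internal dye spread among more numerous small puncta. Fewer and smaller bodies fit reduced delivery more naturally. For aggregation to explain everything, over half of the dye normally in bodies would probably have to sit elsewhere in the cell, perhaps in puncta too small to count. That is possible, but it should show as a brighter, speckled cytoplasm in her images.

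I also wonder whether 100 µM of a lipophilic flavonoid could depress uptake by stressing the cells. Rice makes this compound itself and the exposure is only two hours, so outright damage seems unlikely, and dye flooding the cells would reveal it. A milder, indirect effect remains possible.

I think she may infer that sakuranetin reduces the accumulation of plasma membrane-derived material in brefeldin bodies, most likely by attenuating endocytosis. To place the effect firmly at uptake, she should measure the ratio of intracellular to plasma membrane FM4-64 over roughly 5 to 30 minutes without brefeldin, where I would expect a decrease. She cannot yet name a target, specify a clathrin-dependent route, or equate half as many bodies with half the endocytic rate.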